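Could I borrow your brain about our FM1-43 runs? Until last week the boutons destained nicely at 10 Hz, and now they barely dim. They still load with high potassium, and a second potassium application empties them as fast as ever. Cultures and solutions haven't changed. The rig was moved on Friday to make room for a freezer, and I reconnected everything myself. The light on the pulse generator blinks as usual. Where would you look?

I'd look between the pulse generator and the bath, because the current almost certainly isn't reaching the cells. Normal potassium loading and unloading clear the dye, imaging and release machinery, and the blinking light only tells you that the generator is timing pulses.

Start with the stimulus isolator, if you have one. Check that it's on, its battery is charged, its output is enabled, and its input comes from the generator's main output, since the sync socket is easily mistaken for it. Next, suspect a loose lead or a wire broken where it joins the platinum. With the stimulator disconnected, test continuity from each plug to its electrode while wiggling the cable, and check that the two aren't shorted in the dry chamber. Then look for knocked settings, particularly the range switch, current versus voltage mode, and pulse width. Typical values are 1 ms and about 10 V/cm. Finally, make sure both electrodes are submerged on either side of the cells, and that a relocated bath ground or metal suction tube isn't diverting current.

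The quickest way to narrow it down is with an oscilloscope and a chamber of saline without cells. Check the generator output, then measure across a 10 ohm resistor in series with the chamber, where 10 mA gives 100 mV. Use a differential probe or battery scope so you don't ground the isolated output. The fault lies just before the point where the pulses vanish. Without a scope, apply a few seconds of long pulses and look for bubbles on the electrodes, then rinse. Bubbles show that current flows, though not that it's sufficient.

Once it's fixed, confirm with a spare coverslip, ideally using Fluo-4 to find threshold and setting the stimulus about 50% above it. If you can't find the fault, swap in borrowed cables and then an isolator. Potassium will keep you going meanwhile, though its rates aren't comparable with 10 Hz. Photograph the working connections before the next freezer arrives.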